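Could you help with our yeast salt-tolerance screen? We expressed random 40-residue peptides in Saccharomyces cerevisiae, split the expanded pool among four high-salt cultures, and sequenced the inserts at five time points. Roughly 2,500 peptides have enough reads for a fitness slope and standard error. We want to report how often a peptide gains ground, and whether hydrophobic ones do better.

Your inserts were synthesized, cloned and propagated before the cultures were split, and those steps can turn one founder into many variants differing by a residue or two. All four cultures inherit them, often with ample reads. A single family can account for a fifth of the sequences, although evidence on how often that happens is thin, so measure it in your pool.

1. Count mismatches between every pair of peptides, including the constant flanks. Use edit distance where lengths differ. Unrelated inserts should differ at about 37 or 38 positions.
2. Try single-linkage clustering over many cutoffs, settle on one where membership holds steady, and tabulate family sizes.
3. Let the member with the highest weight, w = 1/SE², stand for each family.
4. Divide significantly rising representatives by total families, and build the interval from those counts. Counting peptides would credit one successful founder many times over.
5. Model fitness against hydrophobicity with family as a random effect, then confirm the result using representatives alone.

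The rate describes how often detectable families beat the pool average.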